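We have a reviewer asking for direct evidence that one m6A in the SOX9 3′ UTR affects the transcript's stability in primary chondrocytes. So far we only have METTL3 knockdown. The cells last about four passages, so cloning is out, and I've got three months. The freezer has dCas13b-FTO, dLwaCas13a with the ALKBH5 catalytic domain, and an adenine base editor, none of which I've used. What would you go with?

I'd use the adenine base editor, provided a PAM puts your A in its editing window, usually protospacer positions 4 to 8. Changing that A to G removes exactly one site, and editing is often efficient enough to use the bulk population without cloning. The Cas13 fusions give partial demethylation and can affect neighbouring sites. Check for bystander As, and consider a relaxed-PAM editor if no NGG fits.

First confirm by SELECT that the site is methylated in your cells. Then electroporate editor mRNA, bought or transcribed from your construct, with a chemically modified synthetic guide at passage 1, since chondrocytes tolerate plasmid poorly. Start with 1 to 2 µg mRNA and 50 to 100 pmol guide per 200,000 cells, optimising with GFP mRNA. Include a non-targeting guide and, ideally, an edit at a nearby unmethylated A. Sequence after three to five days and assay by passage 2 or 3, because SOX9 falls as the cells dedifferentiate.

Measure decay with 5 µg/ml actinomycin D at 0, 0.5, 1, 2, 4 and 6 hours, in three donors if possible. Incomplete editing is useful here: amplicon sequencing of DNase-treated, reverse-transcribed RNA lets you compare edited and unedited transcripts in the same dish. If the G fraction rises over the chase, the edit stabilises the message. Repeat with your METTL3 knockdown, where the difference should shrink if it depends on methylation rather than the sequence change.

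If no guide fits, use dCas13b-FTO with two or three guides near the site, a non-targeting guide and a catalytically dead control, and confirm demethylation by SELECT. I'd choose it over the LwaCas13a fusion because Cas13b is generally the more dependable RNA binder in mammalian cells. If you do try the LwaCas13a fusion, design its spacers to cover the methylated A, since with a short linker it may not reach a site even a few bases outside the guide.

Allow three weeks for reagents, three for a pilot and the rest for donors. Order wild-type and point-mutant SOX9 3′ UTR reporters now too, so you have supporting evidence if delivery proves difficult.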